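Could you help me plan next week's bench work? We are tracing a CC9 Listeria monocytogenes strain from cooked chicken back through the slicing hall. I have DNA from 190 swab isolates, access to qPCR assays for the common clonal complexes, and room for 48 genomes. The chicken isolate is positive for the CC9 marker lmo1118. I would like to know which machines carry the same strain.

Most people would sequence only the CC9 positives, but lmo1118 can be absent from near-identical relatives of your chicken isolate. Exclude only what you can identify as something else.

Calibrate each assay with known positives and negatives at similar DNA input, placing the Ct cutoff just above the early true positives. Run CC9, then test its negatives for the hall's other complexes, commonest first. Remove clear positives only. Confirm the species of everything unassigned, including borderline results, and sequence those alongside CC9 positives from different machines. Judge matches by genome-wide distance.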